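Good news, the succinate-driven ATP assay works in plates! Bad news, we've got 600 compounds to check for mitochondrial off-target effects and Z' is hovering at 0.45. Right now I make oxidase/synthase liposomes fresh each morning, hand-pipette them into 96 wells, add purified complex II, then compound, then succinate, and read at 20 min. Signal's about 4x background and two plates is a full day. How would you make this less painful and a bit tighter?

I'd stop making liposomes daily and move to one frozen batch dispensed as a master mix. Fourfold signal is enough, so concentrate on reducing scatter.

1. Snap-freeze a pilot batch in about 10% sucrose and compare its ATP rate and uncoupler sensitivity with fresh material. If it passes, store single-use aliquots at −80 °C for the whole screen plus 30%. Otherwise, test how many days a batch lasts at 4 °C.
2. Add complex II in bulk after thawing, removing one variable pipetting step.
3. Pre-plate compounds for 10 µM final, with matched DMSO at 0.5% or less. Add the mix by electronic multichannel or dispenser and equilibrate for 10 minutes.
4. Start with succinate in the reader's order and timing. Confirm that 20 minutes is within the linear range, and use slopes if you can read continuously.
5. Include eight vehicle and eight fully inhibited wells per plate. That leaves 80 compounds each, so eight plates cover the library, or about four days in duplicate.

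Run one control plate first, aiming for Z' above 0.5 and checking for edge effects and drift. If background is noisy, try purer ADP, which often carries ATP. At this scale, 384 wells pays only if you already have a dispenser.

If Z' stays low, titrate complex II into vesicles driven by DTT and ubiquinone-1, since some detergent-purified enzymes may make finished vesicles leak protons. If ATP output falls, use less or reconstitute it with the oxidase and synthase before removing detergent.

Retest hits against an ATP standard to catch detection interference, then use oxygen uptake to separate uncouplers from respiratory inhibitors.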